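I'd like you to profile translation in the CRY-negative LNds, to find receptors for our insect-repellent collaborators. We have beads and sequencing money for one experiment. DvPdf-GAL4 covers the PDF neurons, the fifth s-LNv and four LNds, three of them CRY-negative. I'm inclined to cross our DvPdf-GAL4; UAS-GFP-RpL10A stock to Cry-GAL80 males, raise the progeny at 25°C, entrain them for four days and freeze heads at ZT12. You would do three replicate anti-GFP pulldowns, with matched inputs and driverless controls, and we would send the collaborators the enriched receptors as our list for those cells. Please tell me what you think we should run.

For a receptor in these neurons to reach our list, the tagged ribosome has to be made there after GAL80 is added. I know the driver covers the three CRY-negative LNds, but I am only assuming that Cry-GAL80 spares them. They are called CRY-negative because the protein is undetectable, whereas the transgene follows a promoter fragment that may be active more broadly. Even modest GAL80 expression could silence the very cells I want. I cannot say that it will, but we would still recover RNA from the beads, and I might mistake background for a profile.

The opposite failure is incomplete suppression in the PDF neurons, which outnumber my targets and could dominate the pulldown. Any driver expression elsewhere in the head could do the same. Driverless controls account for nonspecific binding and inputs account for abundance, but neither tells me which cells carried the tag.

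Timing troubles me less. ZT12 could miss a receptor translated mainly in the morning, but that makes the list incomplete without making it wrong. Four days of entrainment should suffice, and 25°C suits this cross. Yield is a real limit with only six target cells per head, so we will need large collections, and absence from the list will mean little. No number of heads, however, will compensate for unlabeled cells.

Before spending any beads, we will raise a small batch of this exact cross and stain about ten brains for GFP, PER and CRY, beside the parental driver stock. I want GFP in roughly three PER-positive, CRY-negative LNds per hemisphere, with the other clock neurons dark and little signal elsewhere. If we see that, we run the three pulldowns as planned. If the targets are dark or other cells dominate, we keep the money until another driver combination passes the same staining.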